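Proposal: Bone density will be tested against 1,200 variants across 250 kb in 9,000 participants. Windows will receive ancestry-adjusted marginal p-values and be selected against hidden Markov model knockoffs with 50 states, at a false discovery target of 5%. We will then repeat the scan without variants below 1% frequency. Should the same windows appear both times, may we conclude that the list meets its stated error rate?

Review: The two analyses share a comparison between real predictors and fitted imitations, scored without accounting for the other predictors. Under that scoring, merely accompanying a cause earns credit. An imitation that accompanies it less faithfully sets too low a bar, and does so every time the comparison is repeated.

In both scans, null windows can track a true bone density variant, probably more closely than their knockoffs do. The same false windows could thus appear twice, and we would present a shared bias as confirmation.

Removing rare variants is no safeguard. When windows are scored marginally, 50-state hidden Markov model knockoffs can give excess false discoveries among common variants too. Sequential regression knockoffs keep to the target in the same simulated conditions, and I recommend five jointly generated sets. Each knockoff is a fitted dosage plus a permuted residual, with the fit drawn from correlated neighbours outside the variant's tightly linked cluster and their existing knockoffs.

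Replace the second scan with a calibration of generator and score as a pair. Plant realistic causal effects in our genotypes for hundreds of traits, and check that the false fraction averages no more than 5%. Repeat the tally at several distance tolerances, to distinguish near misses from windows far from any cause.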